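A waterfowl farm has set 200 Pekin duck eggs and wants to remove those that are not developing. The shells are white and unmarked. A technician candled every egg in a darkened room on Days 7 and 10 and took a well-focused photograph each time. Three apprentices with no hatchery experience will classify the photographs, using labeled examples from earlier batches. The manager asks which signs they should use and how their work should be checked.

**Question 1. Which signs should the apprentices rely on, and why?**

They should rely on vessels and blood rings, as hatcheries normally do. Those signs become unreliable in photographs of pigmented or spotted eggs, where the shell can conceal the vessels of a healthy embryo. In that situation, the sharpness of the air-cell border at the blunt end is the better-supported cue for beginners. This farm's eggs are white and unmarked, however, and the pictures are clear. Nothing is masking the vessels, and a living duck embryo has an obvious network by these ages.

**Question 2. What steps should they follow for each egg?**

They should first confirm the egg's number and age, and request another picture if the contents cannot be seen properly. Next, they should place the Day 10 photograph beside the Day 7 photograph and the labeled examples for those ages.

If well-defined vessels branch outward from a dark embryo and the network has grown, they record the egg as alive. If there is a red ring or streak with no organized network, or the vessels have broken down and growth has stopped, they record it as dead. If both photographs show only a faint yolk shadow, they record it as clear. That category covers infertility and very early death, which candling cannot reliably separate. Anything else is recorded as uncertain and stays in the incubator for another look in two or three days.

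**Question 3. How should the manager check the work?**

Before scoring begins, each apprentice should classify some earlier photographs of known status with the labels hidden. The manager should count correct calls for living and nonliving eggs separately, because someone who always answers "alive" will look accurate in a good batch. Anyone who confuses a ring with a healthy network needs more practice. Finally, the technician should candle disputed eggs and those marked for removal, then take out the confirmed dead and clear ones.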